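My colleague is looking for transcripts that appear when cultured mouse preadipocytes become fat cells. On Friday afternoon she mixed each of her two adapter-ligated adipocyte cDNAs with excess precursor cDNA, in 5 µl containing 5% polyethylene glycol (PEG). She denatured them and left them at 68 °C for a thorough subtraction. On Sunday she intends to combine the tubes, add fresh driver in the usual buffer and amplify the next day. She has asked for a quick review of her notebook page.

The work so far is sound, but Sunday's step needs more PEG. Two days of annealing removes shared sequences well and also brings the reaction close to a standstill. Her PCR templates have yet to form, because each needs one strand from each tube. She may expect a smaller, purer library, but in the usual buffer she risks an empty lane. Fresh driver cannot supply the tagged partners, and additional PCR cycles may not recover anything.

She should unite the tubes without reheating them to denaturation and bring PEG to about 15%, which raises effective concentrations and gets the remaining strands pairing again. Her 10 µl needs 2.5 µl of 55% stock, with more if driver increases the volume. She should allow 24 hours at 68 °C before dilution, end filling and nested PCR.

The point of failure, around 18 hours at constant PEG, is not well established across samples. A backup with an eight-hour first step is worthwhile. She can compare whichever libraries amplify by measuring an adipocyte marker and several shared transcripts.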